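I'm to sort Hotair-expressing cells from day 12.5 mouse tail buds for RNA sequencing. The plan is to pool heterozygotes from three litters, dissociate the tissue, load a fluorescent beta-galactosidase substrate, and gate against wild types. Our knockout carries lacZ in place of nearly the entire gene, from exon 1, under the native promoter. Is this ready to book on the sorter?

Every cell gets classified by a marker sitting where the gene used to be. That assumes nothing in the deleted stretch was needed for expression, and the fuller the knockout, the more I am assuming.

At Hotair I can't safely assume that. The near-complete replacement gives the vertebral phenotype but doesn't report, possibly because it loses regulatory or splicing elements. The replacement starting in exon 2 does report. I can't count on a fluorescent substrate to rescue ours, so the cells I want would probably land in the negative tube.

I won't book yet. First I'll confirm our breakpoints and give about five heterozygotes up to 24 hours in X-gal, with wild-type littermates and a proven lacZ line, and check the RNA in matched wild types. If ours are blank despite a blue control and detectable RNA, I'll obtain the exon 2 allele for sorting.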